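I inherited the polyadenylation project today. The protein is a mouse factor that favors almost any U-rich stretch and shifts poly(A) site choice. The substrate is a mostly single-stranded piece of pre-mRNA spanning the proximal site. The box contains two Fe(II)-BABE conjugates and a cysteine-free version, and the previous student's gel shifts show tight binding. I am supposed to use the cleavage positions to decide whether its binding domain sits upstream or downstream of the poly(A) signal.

I should probe in 9% splicing-competent nuclear extract, with conjugate in roughly tenfold excess over RNA. That means 0.1 µM transcript, parallel tubes at 0.9 and 1.2 µM protein, 1 mM ATP and 20 mM creatine phosphate.

My instinct was to keep everything pure so that nothing soaks up radicals. But this factor will find passable sites on both sides of the signal, and cuts there would blur the very distinction I need. Nuclear proteins will probably occupy many of those stretches, which could be worth some lost radicals. The gel shifts involved no such competition, so I can't take my dose from them.

I'll assemble at 30°C for 40 minutes, chill, and cut on ice for 10 minutes using 5 mM fresh ascorbic acid and 0.025% peroxide. After quenching and primer extension, I'll normalize to invariant bands and divide by a mock-conjugated cysteine-free sample containing the same extract. Anything reaching twofold counts as strong.

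I'm extrapolating from qualitative evidence on one splicing regulator. I'll therefore titrate in plain buffer too, let reproducible ratios decide, and check that mutating the mapped site abolishes cutting.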